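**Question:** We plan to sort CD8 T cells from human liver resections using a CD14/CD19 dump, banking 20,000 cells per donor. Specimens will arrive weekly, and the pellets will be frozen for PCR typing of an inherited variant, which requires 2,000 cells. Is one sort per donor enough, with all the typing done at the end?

**Best answer:** You are excluding cells by a single marker in tissue, where other lineages can share it. CD14 does appear on some liver CD8 T cells, which are strong cytokine producers, so dumping it can depress counts and responses. Labs disagree about their abundance, and anyone measuring those outcomes should check it with CD14 in a separate channel.

For that loss to change an answer, though, the missing cells must differ in the property measured, or leave you short of material. An inherited variant is the same in the T cells you keep and those you discard, and you will bank ten times what you need.

Keep your dump and sort once per donor. Freeze the pellets as they come, then extract and type them together with your usual known-genotype and no-template controls.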